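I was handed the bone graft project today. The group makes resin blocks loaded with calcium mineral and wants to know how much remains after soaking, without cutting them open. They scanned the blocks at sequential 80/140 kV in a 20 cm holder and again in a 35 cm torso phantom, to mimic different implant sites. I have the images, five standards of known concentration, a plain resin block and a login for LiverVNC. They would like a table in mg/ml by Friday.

These images arise because calcium attenuates the low-energy beam more strongly than the high-energy one. As concentration increases, the two HU readings trace a line whose slope is the dual-energy ratio. Surrounding material alters the spectra, so that slope depends on object size.

My instinct says a bigger object lowers it, but I can't rely on that. It can increase with size in sequential scans and decrease with a split filter. I need our own trend before predicting an error.

Simply typing a calcium ratio into LiverVNC won't do. Its default correction treats my entry as iodine in a head and shifts it further than calcium needs. Approximately, calculated/true concentration = (R_true − 1)/(R_effective − 1). An inflated effective ratio would leave my torso blocks bright after subtraction and reading around 20% low, which could pass for dissolved mineral. The small holder should barely be affected. With a split filter, the denominator could approach or cross zero, saturating the image black or white.

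Here is what I will do.

1. I will scan the standards and blank in both holders with the group's protocol.
2. I will fit low-energy HU against high-energy HU for each holder, compare the slopes, and enter each for its own size.
3. I will disable the iodine beam-hardening correction. This is essential, because my torso slope already includes size.
4. I will set fat and resin as the basis materials.
5. With those settings, I will build an enhancement-to-concentration curve for each size.
6. I will subtract the blank's virtual non-contrast value from each standard's, since resin need not read zero. An upward trend with concentration means the ratio is too high, and a downward trend means it is too low.

Extra dose or iterative reconstruction would only reduce noise. The expected bias rests on one scanner and software version, so I want flat residuals here before filling in the table.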